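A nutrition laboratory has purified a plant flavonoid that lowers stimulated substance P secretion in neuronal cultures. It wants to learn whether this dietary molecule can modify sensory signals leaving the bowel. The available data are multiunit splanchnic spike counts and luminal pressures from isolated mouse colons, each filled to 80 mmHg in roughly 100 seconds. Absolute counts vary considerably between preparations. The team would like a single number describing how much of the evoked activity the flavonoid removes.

Begin with where the spikes come from. As a working model, write firing as F = B + g(M + S). Here B is resting activity, g reflects how many fibres the electrode captures, M is direct mechanical drive, and S is additional drive from released substance P.

A pure release inhibitor removes some fraction q of S. The proportional fall in evoked firing is therefore qS/(M + S). During a 100-second fill, S is too small to detect, so the fall is near zero even when q equals one. More replicates of that stimulus cannot be relied on to reveal the activity.

The experiment must therefore enlarge S. Filling at 1 mL/h to 120 mmHg, over about 10 minutes, raises its share of the integrated response to roughly one third. Time some pilot fills, adjust the rate as needed, and fix it. Include atropine and nifedipine, each at 10 µM, to suppress contractions.

Next, g must cancel. This requires a pretreatment reference that should release little peptide. Run two ramps to 40 mmHg at the same rate, confirm their agreement, and call the second one's peak increase R. Because R also scales with g, the quantity N = 100 × (F − B)/R is comparable across colons.

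Pretreat separate preparations with flavonoid or vehicle, maintain treatment through one test ramp, and integrate N over pressure to obtain an area A. The requested number is 1 − A(flavonoid)/A(vehicle), using group means.

Two assumptions need testing. A group given 10 µM aprepitant must show reduced firing, establishing that S is present. M must also be unaffected, which is supported by unchanged compliance and unchanged responses to separately tested brief ramps.

The model is a simplification with slender evidence behind it. Release is inferred from pharmacology, the pressure is supraphysiological, and duration may not be the deciding variable.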